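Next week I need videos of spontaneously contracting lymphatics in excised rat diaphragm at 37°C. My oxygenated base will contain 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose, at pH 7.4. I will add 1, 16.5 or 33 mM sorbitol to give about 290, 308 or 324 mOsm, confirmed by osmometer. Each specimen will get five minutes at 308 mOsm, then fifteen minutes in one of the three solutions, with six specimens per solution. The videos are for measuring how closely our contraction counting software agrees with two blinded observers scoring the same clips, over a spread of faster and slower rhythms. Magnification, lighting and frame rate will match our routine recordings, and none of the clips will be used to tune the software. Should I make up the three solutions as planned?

The solutions have a modest job here, which is to keep the vessels beating at a useful variety of rates. My base adds up to about 302 mOsm if everything behaves ideally. Allowing for the nonideal behaviour of the salts and the alkali needed to titrate HEPES puts it near 290, so the sorbitol additions should land close to their targets, and the osmometer will catch any sizeable error. HEPES holds the pH without carbon dioxide, and there is calcium, glucose and oxygen to support twenty minutes of recording.

Every test period follows the period at 308 mOsm, so a change in rhythm could partly reflect settling, fatigue or the solution exchange itself. Fifteen minutes might also be too short for a steady response. Those things would need attention if I were measuring the effect of osmolarity, but the software and observers will count the same frames, whatever set the pace. Will I get enough spread? I cannot be sure how strongly these vessels will respond, but lymphatic rhythm is sensitive to osmolarity and varies between vessels, so eighteen specimens across three solutions give me a good prospect of both fast and slow clips.

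Agreement could look too good if the videos were unusually easy or already familiar to the software. However, the imaging matches our routine recordings, none of the clips is used for tuning, and the observers are blinded. Sorbitol at these concentrations barely changes the refractive index, and osmotic shifts of five or six percent are unlikely to alter the visibility of the walls much. Both software and people might miss a very faint contraction, but my claim is only that the program counts as observers do, and having two of them shows how closely people agree with each other.

I see nothing in the recipes likely to distort that comparison, and widening the osmotic range would risk silencing vessels I need to film. I will make up the three solutions as planned.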